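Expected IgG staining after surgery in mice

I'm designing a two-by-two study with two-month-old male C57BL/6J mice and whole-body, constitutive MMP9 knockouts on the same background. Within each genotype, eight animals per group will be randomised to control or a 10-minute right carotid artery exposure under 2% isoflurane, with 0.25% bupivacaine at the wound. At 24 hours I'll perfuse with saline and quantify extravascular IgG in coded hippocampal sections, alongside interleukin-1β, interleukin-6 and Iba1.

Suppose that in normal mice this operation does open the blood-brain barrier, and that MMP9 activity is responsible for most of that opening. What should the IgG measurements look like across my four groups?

IgG is a plasma protein of about 150 kDa that an intact blood-brain barrier almost entirely excludes. Saline perfusion clears it from the vessels, so staining left in the hippocampal tissue mainly reflects leakage accumulated before collection. MMP9 promotes that leakage by cleaving basement membrane and tight junction proteins. If it accounts for most of the opening after surgery, removing it should prevent most of the rise in IgG.

A lifelong knockout does raise the question of whether MMP2, which shares several substrates, might compensate. To change the prediction, MMP2 would have to respond to surgery strongly enough to replace most of MMP9's action within 24 hours. That is unlikely, because MMP2 is largely constitutive and regulated differently, while MMP9 is rapidly induced and released by neutrophils during inflammation. Partial compensation would only make the protection somewhat less complete, and any baseline shift would appear in your knockout controls.

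You should therefore see one high group and three low ones. Wild-type controls should have little extravascular IgG. Operated wild-type mice should show a clear increase, probably as patchy staining around vessels that spreads into nearby tissue. Knockout controls should look much like wild-type controls, since the barrier forms without MMP9. Operated knockouts should stay close to their own controls and well below operated wild-type mice, perhaps with a small rise from the portion of leakage that does not depend on MMP9.

Analyse this as a genotype-by-surgery interaction in a two-way ANOVA, averaging sections so that each mouse contributes one value. The expected result is a substantially larger surgery-minus-control difference in wild-type mice than in knockouts.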